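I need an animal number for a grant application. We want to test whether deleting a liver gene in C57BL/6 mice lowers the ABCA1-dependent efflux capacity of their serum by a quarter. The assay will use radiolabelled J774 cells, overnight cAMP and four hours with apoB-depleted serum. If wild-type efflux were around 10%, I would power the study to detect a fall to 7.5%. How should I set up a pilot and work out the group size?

Your target difference is much too large, so the study would be underpowered. In this assay cAMP accounts for two percentage points at most, no more than about a fifth of the total. That increment is the usual ABCA1 proxy, and losing a quarter of it means half a point or less.

Pilot several mice per genotype, testing each serum in triplicate both with and without cAMP. Include serum-free blanks and lipid-free apoA-I in both conditions, and look for a severalfold apoA-I response to confirm induction. Subtract the respective blanks, then subtract untreated from treated efflux, keeping any negatives.

Each increment has a standard error of sqrt(s1²/n1 + s2²/n2 + sb1²/nb1 + sb2²/nb2), using the standard deviations and well counts for the two conditions and their blanks. If this rivals the spread between mice, add wells.

For 80% power at a two-sided 5% level, allow roughly 16 × SD²/d² mice per group. SD is the between-mouse standard deviation of measured increments, and d is a quarter of the wild-type mean increment. Request that number, and specify the increment as your endpoint, reported with both totals.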